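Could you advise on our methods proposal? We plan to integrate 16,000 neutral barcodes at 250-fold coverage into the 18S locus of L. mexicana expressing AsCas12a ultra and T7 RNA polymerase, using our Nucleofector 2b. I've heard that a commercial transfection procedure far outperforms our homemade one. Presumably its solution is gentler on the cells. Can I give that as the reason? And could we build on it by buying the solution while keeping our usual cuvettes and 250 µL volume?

You can state the gain, but you can't credit it to the solution. In your system, the Lonza Basic Parasite Nucleofector kit protocol produces around 20 times more transfectants per cell than Tb-BSF on the same instrument and program, reaching about 1%. The protocols differ in reagent, cuvette and volume, and the cause is unsettled. Gentler treatment is only a hypothesis. Your hybrid would drop two of the three changes and might lose the benefit, so adopt all three.

Here is the plan.

1. Use crRNA-4 to direct cutting at 18S. Don't substitute a nearby guide, which could be hundreds of times less effective.
2. Prepare the barcodes in a linear donor, such as PacI-cut pTB105. Its 350 nt homology arms need no extension.
3. Bring 10 µg of donor and 10 µg of T7-driven crRNA-4 template DNA to 20 µL in ultrapure water for each transfection.
4. Take up 10⁸ promastigotes in 100 µL of kit reagent and add the DNA. Transfer the 120 µL to the cuvette supplied with the kit and give one X-001 pulse.
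5. Do this once with the real library, and plate limiting dilutions for selection straight away. Divide −ln(fraction of empty wells) by the input cells per well to get your efficiency.
6. Divide barcodes × coverage by 10⁸ × efficiency, and round up. You need four million transfectants, which means four cuvettes at 1% or eight at 0.5%.
7. Sequence the selected population to see how evenly the barcodes are represented, since the total alone won't tell you.

In the proposal, write: "We will use the complete kit protocol, including its reagent, cuvette and 120 µL volume, because it yields approximately 20-fold more transfectants than Tb-BSF in this system." Then budget for complete kits and run the pilot as described.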